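A plant microscopist would naturally assume that a mitochondrial dye simply reveals mitochondria. In living Arabidopsis, however, MitoTracker Red can make them look longer than genetic markers do, possibly by altering membrane voltage or binding nonspecifically. Batches agree with one another because all are stained.

Fly anatomists face a similar difficulty. A driver line used to mark neurons can apparently stunt their branches, perhaps through toxicity, so the same incomplete shape recurs in brain after brain. In both fields, repetition cannot expose a distortion introduced by the label.

Worked case.

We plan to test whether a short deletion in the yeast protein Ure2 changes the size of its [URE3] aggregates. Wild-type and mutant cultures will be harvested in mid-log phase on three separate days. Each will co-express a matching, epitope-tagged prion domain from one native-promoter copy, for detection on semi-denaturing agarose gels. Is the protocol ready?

The label is built into the object being sized, and may therefore remodel it in every replicate. The tagged domain corresponds to the dye or driver, and three harvests would merely repeat any bias.

A related yeast protein suggests the likely error. In Sup35, a tagged prion-domain fragment can erase the enlargement caused by one deletion, despite single copy, native promoter and matching mutation. It may do so by recruiting chaperones. Whether Ure2 behaves likewise needs testing, but identical smears could wrongly clear the mutation.

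Add a fragment-free pair, detected with Ure2 antibody at matched protein levels, and base the conclusion on it. If a tag is necessary, prefer full-length Ure2 with the matching allele. Run it beside the untagged pair, and adopt it only if any difference retains its direction and approximate size.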